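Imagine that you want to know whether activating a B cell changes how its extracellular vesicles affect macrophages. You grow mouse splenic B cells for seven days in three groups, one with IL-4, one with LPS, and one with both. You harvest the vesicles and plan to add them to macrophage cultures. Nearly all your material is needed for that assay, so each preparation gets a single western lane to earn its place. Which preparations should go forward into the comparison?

Judge all three groups by CD9, and make that decision before you load anything. Many of you would have reached for CD81 or CD63, as they are familiar vesicle markers. Here, though, your treatment changes the very marker you would be selecting on. Vesicles from the IL-4 group reliably show only CD9 of the three. With LPS you also see strong CD81, and with both stimuli you gain strong CD63.

Think about what that does to the macrophage experiment. Demand CD81, and you may discard your whole IL-4 baseline. You might even conclude that those cells release no vesicles, when you simply probed for something too scarce to see.

So run around 10 µg, non-reduced, and keep preparations whose CD9 beats a medium-only control put through the same isolation. They should also lack the calnexin that you see in cell lysate. That qualifies the material, although it cannot promise biological activity.

The evidence here is modest, and the CD63 signal may have been boosted by a reporter in the mice used. Try your antibody on a pilot from each group.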